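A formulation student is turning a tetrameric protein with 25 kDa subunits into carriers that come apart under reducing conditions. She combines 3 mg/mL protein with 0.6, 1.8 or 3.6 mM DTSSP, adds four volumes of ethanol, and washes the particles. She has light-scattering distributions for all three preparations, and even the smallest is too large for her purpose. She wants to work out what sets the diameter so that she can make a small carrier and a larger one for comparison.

Form the small carrier without DTSSP, and crosslink it after transferring it to aqueous buffer. The reasoning follows from how a particle acquires its size.

Ethanol lowers protein solubility, so molecules gather into clusters that meet and sometimes separate again. Net growth is the rate of joining minus the rate of separation. A crosslinker can secure the inside of a cluster, but it can also fasten two touching clusters together. That reduces separation without stopping new arrivals. At constant density, diameter scales with the cube root of mass, so merging eight clusters doubles it.

More early DTSSP should therefore mean larger particles, and none should give the smallest. This bridging explanation is untested, and the trend rests on one protein, so she should verify it with replicate batches.

1. Stir 1 mL of 3 mg/mL protein in PBS at 600 rpm at room temperature, adding 4 mL of absolute ethanol at 1 mL/min.
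2. Collect the cores at 15,000 × g for 15 minutes and sonicate them into 1 mL of amine-free buffer.
3. With assembly finished, add DTSSP to 5 mM and stir for one hour at 4 °C.
4. Quench for 15 minutes with 30 mM Tris, pH 7.4.
5. Spin at 20,000 × g for 30 minutes at 4 °C and sonicate into buffer.
6. Measure size and recovery, check for clumps by electron microscopy, and confirm monomers on a reducing gel. If unfixed cores redissolve, use the lowest early dose that holds them together.

For the larger carrier, she can use early DTSSP deliberately. Subunit concentration in mM is mg/mL divided by kDa, so molar excess = DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL). Her doses correspond to 5, 15 and 30. She should plot diameters measured in one buffer against these values, with the late-fixed batch at zero, because no general slope is known. The ethanol ratio probably matters less, which batches at 3:1 and 5:1 will check.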